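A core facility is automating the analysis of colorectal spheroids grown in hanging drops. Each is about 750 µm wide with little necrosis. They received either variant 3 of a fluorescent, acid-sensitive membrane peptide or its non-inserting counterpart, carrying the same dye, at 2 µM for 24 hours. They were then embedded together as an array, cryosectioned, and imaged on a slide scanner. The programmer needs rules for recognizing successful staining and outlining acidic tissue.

Set the software to expect a core much brighter than the rim, with a dim ring between them.

Question 1. Why would a rule requiring an inward decline reject good samples?

Answer: It accounts only for penetration. The probe, pH-low insertion peptide (pHLIP), builds up in acidic interiors over 24 hours, probably because inserted molecules are retained. That accumulation outweighs the limited supply.

Question 2. How should the program draw the outline?

Answer: It should select each spheroid's equatorial section, subtract background, and average intensity in concentric 20 µm bands. It should exclude the moderately bright outer 50 µm, where similar control staining suggests adsorption. It then finds the trough, roughly 50-100 µm deep, and outlines the deeper area where pHLIP increases but the control does not.

Question 3. What needs human review?

Answer: Review any core that is dim with pHLIP or bright with the control. Check for off-center cuts and necrosis, and investigate persistently dim cores by varying size and incubation time. Inspect the first batch manually too, since support for these zones is limited to one cell line.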